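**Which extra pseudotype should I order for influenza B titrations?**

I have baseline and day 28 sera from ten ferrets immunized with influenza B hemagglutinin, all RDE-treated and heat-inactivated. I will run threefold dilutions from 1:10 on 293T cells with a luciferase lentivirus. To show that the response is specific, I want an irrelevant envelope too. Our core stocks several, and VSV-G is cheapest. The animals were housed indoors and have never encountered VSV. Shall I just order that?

**Best answer:** What catches my eye is that these are ferrets, with serum as concentrated as 1:10. Their serum can knock down VSV-G pseudotypes regardless of exposure history, and RDE plus heat does not guarantee removal of that activity. Your specific antisera could end up looking nonspecific.

Ask the core for RdPro, which is adapted from the envelope of the cat retrovirus RD114, and get a small VSV-G aliquot for comparison. Had you immunized mice, either would be reasonable, but the choice needs validating species by species.

Take baseline and day 28 samples from several animals through your exact 293T setup, with matching backbones, from 1:10 onward. Remove background from all readings, then report each as a percentage of the same pseudotype without serum. A usable control hovers around 100% throughout, with no dose response and about as much variation as the serum-free replicates.

Hold RdPro to that test too, because the recommendation rests on scant evidence. If VSV-G alone dips, and baseline sera leave influenza B entry intact, your titers can still stand.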